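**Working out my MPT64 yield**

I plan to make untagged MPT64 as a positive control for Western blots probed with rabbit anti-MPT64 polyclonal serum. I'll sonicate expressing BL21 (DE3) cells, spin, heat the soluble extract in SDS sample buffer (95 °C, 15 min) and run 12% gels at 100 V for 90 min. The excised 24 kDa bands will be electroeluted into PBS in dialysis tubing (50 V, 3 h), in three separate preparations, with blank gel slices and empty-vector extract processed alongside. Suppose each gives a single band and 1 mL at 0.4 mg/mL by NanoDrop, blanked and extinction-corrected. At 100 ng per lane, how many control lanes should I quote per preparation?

The arithmetic gives 400 µg per preparation, so what matters is whether that mass is really MPT64 and whether your serum will recognise it.

Boiling in SDS will unfold the protein and destroy conformational epitopes, which could matter for a native ELISA or a lateral-flow test. Your control, however, is going back into SDS sample buffer and through a gel, just like the samples beside it. Western blotting relies mainly on linear epitopes, and a polyclonal serum usually recognises several. To lose the signal, the serum would have to depend almost entirely on folded epitopes, which is unlikely and would make it unsuitable for these blots anyway.

The absorbance could also be inflated by material leaching from the gel or by host proteins migrating at 24 kDa. An extinction correction would remove neither, and a single band would not exclude them. However, your blank slices and empty-vector extract test for exactly these contributions. To halve the yield, they would have to account for an absorbance equivalent to 0.2 mg/mL, which would be obvious. Residual SDS itself absorbs very little at 280 nm.

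With those controls reading near zero, quote a nominal 4,000 lanes per preparation, from 400 µg divided by 100 ng, or roughly 3,500 if you want an allowance for handling losses. Each lane needs only 0.25 µL of stock, so dilute it to 10 ng/µL in sample buffer, freeze it in aliquots and load 10 µL per lane.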